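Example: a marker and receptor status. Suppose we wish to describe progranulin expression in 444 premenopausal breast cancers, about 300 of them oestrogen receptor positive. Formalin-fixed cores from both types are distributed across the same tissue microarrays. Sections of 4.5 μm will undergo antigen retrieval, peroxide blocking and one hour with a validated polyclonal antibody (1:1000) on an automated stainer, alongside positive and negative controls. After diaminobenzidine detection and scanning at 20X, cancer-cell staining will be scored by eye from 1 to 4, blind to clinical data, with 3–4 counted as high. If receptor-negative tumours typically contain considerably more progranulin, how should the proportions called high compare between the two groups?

Let's follow progranulin from the cancer cell to the score. Some is secreted and some is cleaved to granulins in lysosomes, so we see only what remains in the cell and retains recognisable epitopes. Could that erase the difference? Receptor-negative cells would have to export or process nearly all their excess, and nothing here suggests that. Progranulin in macrophages and stroma is left out because we score cancer cells.

Next, formalin holds the protein in place, coring samples it, and retrieval exposes some of its epitopes. We lose signal at each step, but both tumour types share the arrays and staining conditions, so these losses should be similar. Peroxide removes endogenous peroxidase activity, and although diaminobenzidine can saturate, a strongly stained tumour still counts as high.

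Finally, we turn brown colour into a number. Another reader might move borderline tumours between 2 and 3, changing both percentages and perhaps narrowing the gap. But our reader is blind to receptor status, and scoring would have to be close to random to hide a considerable difference between about 144 and 300 tumours.

So we expect a clearly larger proportion called high among the receptor-negative tumours, with the exact percentages depending on where the reader draws the boundary.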